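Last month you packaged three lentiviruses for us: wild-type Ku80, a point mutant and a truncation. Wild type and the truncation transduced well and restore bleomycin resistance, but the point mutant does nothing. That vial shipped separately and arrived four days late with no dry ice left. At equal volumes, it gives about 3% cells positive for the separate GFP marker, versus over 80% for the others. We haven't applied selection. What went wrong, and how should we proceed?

The point mutant virus most likely lost titer when it thawed in transit. Your GFP figures suggest at least 50-fold less infectious virus, and with 97% of cells untransduced, even functional Ku80 would appear inactive. A poor original prep is less likely, and any pre-shipment functional titer would distinguish the two.

Request a replacement, citing the delay, missing dry ice and GFP results. Aliquot it at first use and store it at −80°C. Titer all three viruses on your cells, transduce at a matched MOI of about 0.3, then select or sort and blot for Ku80 before repeating the bleomycin assay.

Meanwhile, you can select or sort the existing 3%, keeping several thousand founder cells. They will mostly carry single integrations, so compare them with wild type transduced at similarly low efficiency.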